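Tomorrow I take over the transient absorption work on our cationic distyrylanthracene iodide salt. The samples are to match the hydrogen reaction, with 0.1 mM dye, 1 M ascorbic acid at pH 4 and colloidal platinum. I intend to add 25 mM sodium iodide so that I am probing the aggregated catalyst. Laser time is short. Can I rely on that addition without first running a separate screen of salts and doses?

Yes. For this dye at this concentration in this donor, 25 mM NaI gives aggregates that make hydrogen with platinum. They are also much brighter and bleach less than the dissolved dye. I don't need to establish that again. Omitting the salt would be the real mistake, because the ascorbic acid alone leaves the dye dissolved, with no detectable hydrogen output.

For each 2 mL of final sample, I will include 50 µL of 1 M NaI, mix quickly and purge with nitrogen. I won't try to improve the particles by annealing. Taking them to 95 °C and cooling overnight loses around nine tenths of the hydrogen output.

What I can't claim is that this dose gives the fastest possible catalysis, or that the platinum is wholly unaffected, as some inhibition by iodide hasn't been excluded. A dose series would be the way to explore that, but my job is to characterise a working mixture. I'll skip the screen, hold iodide at 25 mM in every cuvette, and spend the laser time on the kinetics.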